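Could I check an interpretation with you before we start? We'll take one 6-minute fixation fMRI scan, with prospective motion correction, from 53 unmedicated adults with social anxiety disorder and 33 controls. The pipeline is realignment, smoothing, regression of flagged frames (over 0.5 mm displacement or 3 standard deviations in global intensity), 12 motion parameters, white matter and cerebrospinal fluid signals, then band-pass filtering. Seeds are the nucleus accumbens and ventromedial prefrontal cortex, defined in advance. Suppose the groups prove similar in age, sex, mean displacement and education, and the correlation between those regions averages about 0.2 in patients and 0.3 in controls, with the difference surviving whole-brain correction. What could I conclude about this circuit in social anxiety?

You could conclude that adults with social anxiety disorder have, on average, weaker resting functional connectivity between the accumbens and ventromedial prefrontal cortex than comparable controls.

My first thought is head motion, since anxious people might move more and movement distorts correlations. To explain this gap, though, it would have to differ between groups and survive your corrections. You have similar mean displacement, prospective correction, and regression of both motion parameters and flagged frames, so that seems unlikely. Medication isn't an explanation in unmedicated patients, the demographics are similar, and you chose the seeds in advance. Six minutes makes each person's value noisy, but your group test already takes that scatter into account.

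I'd report the difference of about 0.1 with its confidence interval, taking the size from your predefined regions. It fits with altered coupling in a circuit involved in reward and valuation. It describes a group association, so it doesn't tell you which region drives the other, or whether the weaker coupling precedes or follows the disorder.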